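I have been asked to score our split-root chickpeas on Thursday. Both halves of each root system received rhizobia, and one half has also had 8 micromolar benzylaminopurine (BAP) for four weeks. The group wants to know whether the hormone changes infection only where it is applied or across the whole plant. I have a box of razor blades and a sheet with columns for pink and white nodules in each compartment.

My counts will arise from two processes: rhizobia make infected nodules, while BAP can induce pseudonodules without rhizobia. Mature chickpea pseudonodules can have pink centres and peripheral vascular bundles, so my sheet could hide local inhibition on the treated side.

I will section structures from both compartments through the centre, pink ones included, and stain with 0.05% toluidine blue at pH 4.4. Only large central cells with dark purple contents will count as infection. If several sections show just smaller cells with unstained interiors, I will record that structure as uninfected.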